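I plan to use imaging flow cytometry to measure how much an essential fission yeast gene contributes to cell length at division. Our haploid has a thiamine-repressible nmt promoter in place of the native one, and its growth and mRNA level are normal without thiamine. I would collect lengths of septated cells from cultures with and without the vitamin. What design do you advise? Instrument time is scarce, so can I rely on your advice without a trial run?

A difference between repressed and unrepressed cultures contains only what repression adds. Any length defect common to both drops out, understating the gene's role. Normal growth and mRNA do not exclude one: Candida albicans with a single Tet-off ARF2 allele passes both checks at over twice normal volume. Whether haploids or nmt promoters share the problem is not established.

Integrate your gene, with its native promoter and terminator, into the conditional strain. Measure this add-back, the conditional strain and the wild-type parent, each with and without thiamine.

You can rely on that layout without a pilot, because it tests the baseline directly. You cannot assume that your baseline is normal, but the main run will tell you. The dose does need advance work, so confirm off the cytometer that it lowers mRNA while largely sparing growth. Verify the new construct too.

If untreated lengths match the parent's, keep your original comparison. If they differ without rescue, check the strain and constructs. If the add-back corrects them, include that defect in the gene's role and report both conditions against wild type.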